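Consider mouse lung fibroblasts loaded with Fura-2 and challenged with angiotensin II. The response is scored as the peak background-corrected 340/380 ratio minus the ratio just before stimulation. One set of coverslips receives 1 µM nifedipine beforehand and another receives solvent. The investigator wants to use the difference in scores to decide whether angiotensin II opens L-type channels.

Write the control score as A = P − R₀, where P is the peak and R₀ the resting ratio. Suppose nifedipine lowers the peak by B through channel block, changes it by S through other actions, and lifts the baseline by D. Then:

A′ = (P − B + S) − (R₀ + D), so A − A′ = B + D − S.

The difference equals B only if D and S vanish or happen to cancel. Neither can be assumed, because nifedipine itself can raise fibroblast Ca²⁺, although the evidence is sparse. Two checks follow.

First, B requires working channels. Exchange 50 mM NaCl for KCl. If cells respond to angiotensin II but not to this, B is probably negligible.

Second, D requires a pre-drug measurement. Record fresh cells for two minutes, then throughout five to ten minutes of light-protected nifedipine, comparing R − R₀ with solvent runs. The whole trace matters because a transient can deplete stores, making S negative although D has returned to zero.

If Ca²⁺ rises, B cannot be isolated, so screen an unrelated blocker. If it stays flat, add agonist, and accept L-type involvement if both the potassium and agonist responses fall.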